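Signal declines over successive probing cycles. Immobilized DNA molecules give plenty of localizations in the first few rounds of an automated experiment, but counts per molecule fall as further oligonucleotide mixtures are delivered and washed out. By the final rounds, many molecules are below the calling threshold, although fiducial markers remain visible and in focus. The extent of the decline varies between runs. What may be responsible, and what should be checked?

The likeliest cause is cumulative photodamage to the docking sites, since excited dyes generate reactive oxygen species that damage nearby DNA. An aging oxygen scavenger would worsen this and explain the variation between runs. Use fresh scavenger with Trolox, keep reservoirs sealed, and reduce the light dose. Glucose oxidase systems also acidify, so check the pH at the end.

Next is blocking by oligos left from earlier rounds, which calls for longer washes, low salt or a little formamide, provided the tether tolerates it. The molecules themselves may also be washing away, which stable fiducials don't exclude. Gentler flow, bubble removal and stronger anchoring help there. Finally, probe delivery may be falling through dilution or adsorption, so check background fluorescence, prime the lines fully and include 0.05% Tween 20.

To separate these, repeat the first probe mixture at the end of a run, imaging both the original field and one never illuminated. If only the new field is good, it is photodamage. If both are poor, pipette in freshly made mixture, where recovery implicates the reagents or delivery. Recovery only after a stringent wash indicates blocking. If nothing helps, use a label or stain on the DNA to see whether it is still there.

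Meanwhile, shuffle the probe order between runs and include periodic reference rounds, so that late targets aren't systematically undercalled.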